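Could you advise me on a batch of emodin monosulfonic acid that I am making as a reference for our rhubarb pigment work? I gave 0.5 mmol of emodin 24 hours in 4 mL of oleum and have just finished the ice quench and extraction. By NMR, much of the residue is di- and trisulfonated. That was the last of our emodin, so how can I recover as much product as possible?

Spectra like yours arise when a reversible sulfonation is sampled soon after quenching, while its composition is still shifting. Separating now would waste future product. Out of oleum, both di- and trisulfonated emodin revert to the same monosulfonic acid, with no disulfonated isomer left over.

Stir the entire unneutralized residue in acetonitrile/hexane at room temperature for about three hours. Verify conversion by NMR against an internal standard at one and three hours, including both layers and any solid, and watch for free emodin. Purify only after the polysulfonated signals disappear.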